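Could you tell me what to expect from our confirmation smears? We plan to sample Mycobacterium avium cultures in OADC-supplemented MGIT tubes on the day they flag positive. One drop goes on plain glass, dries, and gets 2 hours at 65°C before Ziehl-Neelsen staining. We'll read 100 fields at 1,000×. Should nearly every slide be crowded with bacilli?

Between making the slide and reading it, you run liquid over something that is only lightly stuck down. Moving liquid can pull such material free, and the result then reflects the handling. When membrane bulges on antibiotic-treated bacteria are timed until they burst, even gentle flow detaches some. These persist, which probably explains part of their apparently longer life.

Your rinses supply the flow, but your error goes downward, because freed bacilli leave the slide. Expect many sparse smears and some falsely negative ones, which could make you dismiss true growth signals.

Heat fixes broth smears poorly even with albumin present. Following it with UV-C turns the albumin in your OADC into a good adhesive, probably by cross-linking it. After heating, expose slides uncovered and smear side up for 10 minutes in a crosslinker at about 3.5 mW/cm², or at least 4 hours under a closed cabinet's germicidal lamp. Then stain as usual, treating the cells as potentially alive.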